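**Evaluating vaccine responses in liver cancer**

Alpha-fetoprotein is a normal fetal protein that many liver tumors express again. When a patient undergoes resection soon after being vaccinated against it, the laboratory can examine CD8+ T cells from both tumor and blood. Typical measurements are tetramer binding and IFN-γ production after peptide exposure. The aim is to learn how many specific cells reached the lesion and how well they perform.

Treat the two measurements as separate, incomplete counts. Recently primed cells with weak self-antigen recognition may escape tetramer detection yet respond to abundant peptide, so dividing producers by binders can overstate function.

Subtract backgrounds and compute the tetramer-to-IFN-γ ratio. Suspect undercounting when it approaches one in blood but is lower in tumor. Verify this locally, since the supporting mouse evidence is limited.

Judge performance by comparing tissues for cytokine per responding cell, CD107a exposure, and sensitivity to tenfold peptide dilutions, normalized to a saturating dose. Impaired cells can be plentiful among those scored positive.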